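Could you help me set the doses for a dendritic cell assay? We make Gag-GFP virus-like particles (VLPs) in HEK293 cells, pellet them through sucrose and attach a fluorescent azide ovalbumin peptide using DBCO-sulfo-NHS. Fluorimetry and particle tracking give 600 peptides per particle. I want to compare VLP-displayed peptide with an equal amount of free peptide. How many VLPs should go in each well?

First establish that the peptide is on the VLPs. Extracellular vesicles (EVs) pellet with them and can take nearly all of an amine-directed label, despite budding from the same cells. Dosing from your average could mean testing EV-bound peptide alongside mostly bare VLPs.

1. Track GFP-positive and total scattering particles. The EV fraction is f = 1 − VLPs/total.
2. Subtract a no-DBCO control to obtain mean peptides per particle, M.
3. Conjugate EVs from mock-transfected cells, matching culture history, reaction conditions and your mixture's EV concentration. Measure their loading, E.
4. Calculate peptides per VLP as (M − fE)/(1 − f), propagating replicate errors. If E is close to M/f, EVs alone explain your signal.
5. Since mock EVs are only a stand-in, also image both colours and count the share of GFP spots with a peptide peak within 200 nm.

The evidence comes from one production system, so let these measurements decide. If both support VLP loading, divide the desired peptide molecules per well by the corrected loading, and include a matched EV control. Otherwise, use EVs as the carrier or try genetic display.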